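A rule modelled on typical positives makes its mistakes among the atypical ones, and makes them silently.

Microscopists imaging single RNA molecules are told to clear animal tissue until it is transparent. Wheat flower sections stay visible, probably because their cell walls survive the treatment, yet they can give good data. Insist on transparency and you throw away usable slides.

Immunologists commonly score an antibody as active when it cuts infection by half. Some HIV antibodies level off below that on many strains, however much you add, so real inhibition is recorded as resistance. In both fields, failing the rule gets confused with lacking the thing sought.

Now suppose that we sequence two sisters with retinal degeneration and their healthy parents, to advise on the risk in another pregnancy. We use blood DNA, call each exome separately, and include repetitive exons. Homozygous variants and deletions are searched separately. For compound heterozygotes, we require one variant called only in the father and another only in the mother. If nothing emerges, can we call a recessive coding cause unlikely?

The parental call is our transparency, our halfway mark: something a true case usually shows, but needn't. Callers can miss a carrier, particularly beside repeats, and may even report homozygous reference. One such miss deletes the gene, although both sisters plainly have both variants. We might then reassure a couple whose risk is one in four.

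So draw no conclusion yet. List every gene, known or unfamiliar, in which the sisters share two rare heterozygous coding or splice-region variants. Use the parents afterward, to rank and phase. Where a variant is called in neither, inspect their reads before rejecting it, and confirm surviving pairs in all four people by Sanger sequencing.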